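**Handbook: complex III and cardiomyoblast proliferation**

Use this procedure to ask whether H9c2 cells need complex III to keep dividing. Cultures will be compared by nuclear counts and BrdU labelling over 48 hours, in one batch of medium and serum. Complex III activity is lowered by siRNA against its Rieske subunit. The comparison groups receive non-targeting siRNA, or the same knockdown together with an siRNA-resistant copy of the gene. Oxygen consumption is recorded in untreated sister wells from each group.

Growth arrest in H9c2 cells needs a comparison of drug lots when it is produced with high-dose antimycin A, because some lots arrest these cells and others largely spare them. This procedure lowers complex III activity genetically. No antimycin A reaches the cells, so its potency, off-target activity and possible contaminants cannot affect the result. The usual knockdown and rescue design applies.

1. Seed all three groups at equal density, so that crowding does not distort the comparison.
2. Take baseline counts once knockdown is established, so that growth is measured from a known start.
3. Record oxygen consumption as planned, to show the loss and restoration of respiration.
4. Count DAPI-stained nuclei at 24 and 48 hours, and pulse with 10 µM BrdU for the final 30 minutes. These measure cell accumulation and DNA synthesis respectively.
5. Repeat with independent transfections, since these are the experimental replicates.
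6. Compare the groups, and report an arrest that follows knockdown and is reversed by rescue as a requirement for complex III.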